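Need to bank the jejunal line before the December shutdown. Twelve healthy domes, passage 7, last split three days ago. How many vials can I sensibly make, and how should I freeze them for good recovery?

I'd make six vials at two domes each, assuming well-filled 30 to 50 µl domes, or four if they're sparse. Freeze today or tomorrow, while they're still growing and before the lumens darken.

1. Label the vials and chill your freezing medium. CryoStor CS10 works well, as does 10% DMSO and 10% FBS in Advanced DMEM/F12.
2. Collect the domes in cold basal medium using BSA-coated tips. Pipette into crypt-sized fragments, which recover better than large intact organoids or single cells.
3. Spin at 200 to 300 g for five minutes at 4°C. Repeat the cold wash if much gel remains.
4. Resuspend in 0.5 to 1 ml freezing medium per vial, mixing between aliquots because fragments settle quickly.
5. Transfer promptly to a controlled-rate container at minus 80°C, then to liquid nitrogen the next day.

To recover them, thaw quickly at 37°C, dilute into 10 ml basal medium with 1% BSA, spin, and plate each vial into two or three domes. Include 10 µM Y-27632 for the first two to three days.

If time allows, hold back two domes and make five vials, then test-thaw one a week before shutdown. You'll still have a live culture to expand and refreeze if recovery is poor.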